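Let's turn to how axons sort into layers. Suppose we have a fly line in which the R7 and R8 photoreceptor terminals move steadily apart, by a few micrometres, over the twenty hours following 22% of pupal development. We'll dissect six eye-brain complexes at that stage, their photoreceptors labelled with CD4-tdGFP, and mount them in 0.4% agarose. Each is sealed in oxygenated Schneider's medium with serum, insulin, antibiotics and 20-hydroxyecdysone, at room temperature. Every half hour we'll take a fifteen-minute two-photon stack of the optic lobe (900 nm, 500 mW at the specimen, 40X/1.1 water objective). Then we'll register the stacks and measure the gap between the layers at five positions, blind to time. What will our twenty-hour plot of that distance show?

If this plot came out wrong despite good registration and blind measurement, the cause would be something all six brains share. The culture is one candidate, but oxygenated medium with insulin and ecdysone, in soft agarose, is reasonable for this stage. Room temperature might slow separation somewhat without abolishing it.

The other is the laser, whose effects you have no unimaged brain to reveal. Live two-photon imaging of tissue this small usually needs a few tens of milliwatts at most. Your 500 mW at the specimen is roughly twenty times a typical setting, giving about four hundred times the nominal two-photon excitation, and damage can rise more steeply still. With ordinary femtosecond pulses focused at NA 1.1, you are in the range used for ablation. You also scan for half of every cycle, totalling ten hours, which adds repeated heating in an unperfused chamber. Growth cones would have to stay healthy through forty such stacks, and they are unlikely to tolerate the first few.

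Your plot therefore won't show the steady widening of a few micrometres. I expect a gap that stalls near its starting value or turns erratic, then becomes unmeasurable as the GFP bleaches and the terminals bleb and fragment, possibly within the first stack. Check whether 500 mW really is the power after the objective. If so, reduce it to roughly 10–20 mW, shorten the stacks, and compare the final gap with that in cultured brains imaged only at the end.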